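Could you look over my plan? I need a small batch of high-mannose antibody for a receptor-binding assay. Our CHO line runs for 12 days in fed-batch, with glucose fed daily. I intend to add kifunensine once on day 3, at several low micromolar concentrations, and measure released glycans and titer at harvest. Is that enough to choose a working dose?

Yes, go ahead. Single additions can mislead with sugar precursors like galactose, which may show little until they displace a sizable part of the fed glucose. Even there, findings differ among labs and ratio is confounded with dose and timing, so you would check matched additions with full and reduced glucose. Kifunensine is a mannosidase inhibitor that works at low concentrations, so a bolus suits it. Keep your normal feed, include vehicle controls, and take the lowest concentration that gives enough high-mannose glycan with acceptable viability and titer.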